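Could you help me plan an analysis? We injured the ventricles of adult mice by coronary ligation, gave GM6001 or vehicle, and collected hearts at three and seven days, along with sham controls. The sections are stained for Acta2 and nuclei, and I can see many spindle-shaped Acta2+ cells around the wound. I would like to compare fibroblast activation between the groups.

Your hearts come from adult mice, whose activated fibroblasts do induce Acta2, so the usual count is appropriate. It misleads in resected adult zebrafish hearts, where fibroblasts induce postnb and fn1a/b without detectably raising acta2, and the extra Acta2+ cells under GM6001 lack a col1a2 fibroblast reporter.

Go ahead with your sections. Choose matched infarct and border fields while blinded to treatment, and exclude vessel walls. Count nucleated interstitial Acta2+ cells per unit area, average within each heart, and compare groups at each time point, using the shams as your baseline.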